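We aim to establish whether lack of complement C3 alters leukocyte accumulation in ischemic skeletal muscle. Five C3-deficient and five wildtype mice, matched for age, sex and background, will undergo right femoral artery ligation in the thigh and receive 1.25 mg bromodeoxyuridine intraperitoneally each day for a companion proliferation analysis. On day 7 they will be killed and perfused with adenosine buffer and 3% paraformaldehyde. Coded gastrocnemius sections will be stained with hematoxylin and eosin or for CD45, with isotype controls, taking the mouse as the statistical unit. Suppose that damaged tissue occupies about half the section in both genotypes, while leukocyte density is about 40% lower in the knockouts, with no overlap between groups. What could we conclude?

I start with what the stain responds to. CD45 marks leukocytes of essentially every lineage, so I am counting cells present on day 7, the net result of entry, proliferation, death and exit. Perfusion should remove most circulating cells. Necrotic fibres can bind antibody nonspecifically, but the isotype controls should expose that, and sticky fibres look quite unlike small, nucleated cells.

Could surgery or processing produce the signal without ischemia? The incision is in the thigh, well away from the gastrocnemius, and would hardly destroy half a calf section. Processing can tear or shrink tissue, but it cannot recruit leukocytes. Without ischemic injury I would expect largely intact muscle with sparse resident cells. To explain the difference, a surgical contribution would have to be both large and unequal between genotypes, which seems very unlikely.

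I also wonder whether the knockouts simply have less injury to respond to. That would require a substantially smaller lesion, yet damage occupies about half the section in both groups. If C3 made no difference, I would therefore expect overlapping densities. Complete separation of five mice from five gives an exact two-sided rank-test probability of about 0.008.

I would conclude that C3 deficiency reduces leukocyte accumulation in ischemic gastrocnemius at day 7, by about 40% in this experiment, despite a similar extent of damage. That supports a contribution of C3 to the infiltrate, while leaving open which leukocytes are affected and whether their recruitment or persistence changes.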